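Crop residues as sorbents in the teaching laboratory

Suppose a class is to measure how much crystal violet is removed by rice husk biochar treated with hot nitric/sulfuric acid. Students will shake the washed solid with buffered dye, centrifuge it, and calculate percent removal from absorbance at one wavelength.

Such char may brown the liquid and displace this dye's band. Browning understates removal, whereas displacement alone overstates it and survives blank subtraction.

Before class, shake the char in plain buffer under identical conditions, centrifuge, and check the pH. Add known dye to half the liquid. Using the other half as the blank, scan this mixture and a trial supernatant. Have students calculate removal only when the added dye reads accurately and each measurable band keeps the position and shape it has in buffer.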